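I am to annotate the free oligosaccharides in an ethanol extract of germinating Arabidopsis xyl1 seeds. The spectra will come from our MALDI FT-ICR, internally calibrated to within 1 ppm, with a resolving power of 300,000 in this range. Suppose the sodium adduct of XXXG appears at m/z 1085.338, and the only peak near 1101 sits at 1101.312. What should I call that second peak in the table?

My first thought is potassium, but this material deserves a moment's care. Extracts of germinating xyl1 seeds contain oxidized XXXG, and its sodium adduct also has a nominal m/z of 1101. On a routine MALDI-TOF, I couldn't separate the two. I would have to leave the assignment open until I had checked it, for instance by negative-mode LC-MS/MS for an ion at 1077 that loses 136 Da.

Do I need that here? Swapping sodium for potassium adds 15.974 Da, whereas an oxygen adds 15.995 Da. My spacing would be 1101.312 − 1085.338 = 15.974. The oxidized sugar would fall at 1101.333, which is 0.021 higher, or about 19 ppm away. At a resolving power of 300,000, the peaks are about 0.004 wide, so the two candidates would stand well apart, and a 1 ppm error couldn't turn one into the other.

The accurate mass already answers the question, with no further experiment needed. I'll enter 1101.312 as [M+K]⁺ of unmodified XXXG and carry on down the peak list.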